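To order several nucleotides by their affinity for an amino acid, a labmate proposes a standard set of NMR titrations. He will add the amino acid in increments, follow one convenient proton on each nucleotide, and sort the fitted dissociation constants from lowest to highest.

Another proton could reverse his order, as happens for AMP with glycine. He should first fit every resolved, nonexchanging proton individually. If large, saturating shifts conflict, he should report them separately. If the values match, or only small or almost linear shifts deviate, he should rank by one shared Kd per nucleotide and show the spread. Shared fitting works for cyclodextrins and proteins, although its accuracy for these pairs remains unsettled. He should then drop each proton in turn, claiming only differences that exceed their uncertainty and persist whenever a well-constrained curve remains.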